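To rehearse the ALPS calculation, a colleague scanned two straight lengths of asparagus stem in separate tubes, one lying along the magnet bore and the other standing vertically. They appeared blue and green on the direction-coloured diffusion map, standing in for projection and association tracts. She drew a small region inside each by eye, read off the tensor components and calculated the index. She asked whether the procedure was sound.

Keeping each region well inside an aligned stem matters most, and she has done that. In white matter, colour alone would be insufficient, because interwoven left–right axons can raise Dxx unseen. That warrants excluding voxels whose middle-to-smallest eigenvalue ratio tops about 1.8. Her stems have lengthwise fibres and occupy separate tubes, so no transverse bundle passes through either region. Placement by eye is appropriate, and no exclusion map is needed. She can keep her regions and use (Dxx,blue + Dxx,green)/(Dyy,blue + Dzz,green) as usual.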